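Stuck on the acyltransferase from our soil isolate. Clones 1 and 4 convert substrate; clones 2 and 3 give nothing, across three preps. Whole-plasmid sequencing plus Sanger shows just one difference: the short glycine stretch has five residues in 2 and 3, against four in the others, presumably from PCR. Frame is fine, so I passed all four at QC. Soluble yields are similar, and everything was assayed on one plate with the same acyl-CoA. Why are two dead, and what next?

The extra glycine is most likely what killed them. It is the only sequence difference, it tracks with activity across three preps, and your yields and shared plate argue against expression or assay problems. An intact frame only tells you that the rest of the protein is translated correctly. Short glycine-rich stretches often form tight turns or loops that bind substrate or position catalytic groups, so one added residue can abolish activity while leaving the protein soluble. The sequence makes a strong case for the cause, although it doesn't establish the mechanism.

First, check the isolate's genome sequence, or Sanger sequence a fresh high-fidelity PCR product from its DNA, to confirm that four is the native number. If it is, carry on with clone 1 or 4 and retire the other two. If the isolate has five, or a mixture, the difference may be natural variation, and you'd want to know that before calling the active form wild type. Clones 2 and 3 could descend from one early PCR error, so finding it twice doesn't make it biological.

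If you need proof, remove the extra codon from clone 2 by site-directed mutagenesis, sequence it, and assay it beside clones 1 and 2. Restored activity settles it. In the unlikely event that it stays dead, retransform the verified plasmids into the same fresh host and check the purified proteins by intact mass, where one glycine adds 57 Da.

Should the mechanism interest you, map the stretch onto a predicted structure or a homologue with acyl-CoA bound. A thermal shift assay with and without acyl-CoA can help separate destabilisation from lost binding, and a longer assay with ten times more enzyme will show whether any activity remains.

For future QC, require the translated sequence to match the reference exactly, so that in-frame insertions get flagged. Keep one five-glycine clone, too, as it could make a useful negative control.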